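Cells loaded with the heart drug dobutamine release it through the transporter OCT1. Adding a second substrate, sumatriptan, outside ought to speed the exchange, yet can slow it, possibly because sumatriptan gathers inside and occupies the exit site. Something added to help a process can obstruct it if both need the same place to bind.

**Exercise**

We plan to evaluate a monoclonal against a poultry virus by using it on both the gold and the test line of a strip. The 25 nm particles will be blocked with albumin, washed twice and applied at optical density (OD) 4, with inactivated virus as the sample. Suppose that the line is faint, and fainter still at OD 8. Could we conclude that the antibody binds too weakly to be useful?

**Solution**

Extra conjugate, like the second substrate, is meant to help but uses a site needed for another step. Here that site is the epitope by which the line catches virus. A good antibody could cover most copies during migration, letting labeled virus flow past. Poor affinity alone would not readily explain why more gold gives less color. The result would suggest masking without proving it, and rejecting the antibody could waste a useful reagent.

When one monoclonal captures and detects, raising its loading or the conjugate dose can reduce signal, even with washed gold and a multivalent virus. Experience varies among labs, with optima from about OD 0.5 to OD 4–6, so test this strip in both directions. Find the lowest loading that protects the gold against salt, and prepare 0.5, 1, 1.5 and 2 times that amount, checking spectra for aggregation. Run each across OD 0.5–8, holding volume and antigen constant, with duplicate weak positives and blanks. Judge the antibody at the best stable setting that leaves the blanks clear.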